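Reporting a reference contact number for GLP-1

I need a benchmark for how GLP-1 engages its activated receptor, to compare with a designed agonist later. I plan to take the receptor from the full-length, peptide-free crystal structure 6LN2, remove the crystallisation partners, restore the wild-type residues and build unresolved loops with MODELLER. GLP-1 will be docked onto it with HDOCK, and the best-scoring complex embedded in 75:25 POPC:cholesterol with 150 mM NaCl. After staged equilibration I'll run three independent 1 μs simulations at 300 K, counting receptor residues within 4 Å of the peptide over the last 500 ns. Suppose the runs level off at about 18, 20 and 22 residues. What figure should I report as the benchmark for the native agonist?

The obvious figure is 20 ± 2 residues, the mean and standard deviation of three runs that have each levelled off. That would be a fair benchmark if the simulated complex represented the activated receptor.

The difficulty is that 6LN2 is an inactive structure. Its extracellular domain lies in a closed arrangement over the helical bundle, and the pocket is not shaped to receive the peptide. In the active complex, that domain lifts to hold the C-terminal part of GLP-1, the N-terminus inserts deep into the bundle, and TM6 kinks outward to admit Gs. Restoring wild-type residues and building loops makes none of these changes, and HDOCK treats the receptor as essentially rigid, so its best pose will probably be shallow or misplaced. A microsecond without G protein is very unlikely to repair this. The plateaus would show only that the poses persist, and the count would probably miss the deep contacts that drive activation.

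Start instead from an active GLP-1–receptor–Gs cryo-EM structure such as 6X18, keeping the experimental peptide pose and retaining Gs or restraining the intracellular face. Repeat the three runs with the same 4 Å criterion, report per-residue occupancies alongside the mean, and treat the designed agonist identically.

The value of 20 describes GLP-1 docked to an inactive receptor and should not be your benchmark. That number has to come from the active-state runs.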